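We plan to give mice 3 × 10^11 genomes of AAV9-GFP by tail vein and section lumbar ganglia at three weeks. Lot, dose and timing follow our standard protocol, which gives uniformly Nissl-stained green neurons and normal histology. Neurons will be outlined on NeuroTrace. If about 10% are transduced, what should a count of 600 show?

Selecting treated cells by a marker can mislead when impairment weakens that marker. Receptor-binding probes, for example, can miss impaired T cells in tumors, probably because binding is too feeble.

The error requires affected cells to lose their stain. Given intrathecally, this dose leaves some bright neurons without NeuroTrace and others replaced by satellite cell nodules, so that a GFP search and damage scoring are needed. Here delivery is intravenous, a route with negligible lesions, and the unchanged protocol preserves staining.

NeuroTrace outlining is therefore adequate. Outline nucleated neurons with GFP hidden, apply one threshold from untransduced ganglia, and expect about 60 positives, give or take sampling and animal variation.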